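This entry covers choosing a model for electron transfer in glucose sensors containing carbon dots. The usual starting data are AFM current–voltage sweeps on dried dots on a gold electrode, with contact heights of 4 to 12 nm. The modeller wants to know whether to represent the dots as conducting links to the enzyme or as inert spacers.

1. Leave the dots' role open initially, because tip–substrate leakage can resemble conduction up to approximately 20 nm.
2. Sweep insulating and conducting reference particles across and above those heights, matching substrate, tip type and settings. Reported limits conflict, and yours may be much lower.
3. Plot dI/dV near zero bias against contact height. The cutoff lies where the insulator sinks into noise while the conductor remains high.
4. Assign conducting links only from slopes above that cutoff. Otherwise keep both models, since lower points cannot decide between them.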